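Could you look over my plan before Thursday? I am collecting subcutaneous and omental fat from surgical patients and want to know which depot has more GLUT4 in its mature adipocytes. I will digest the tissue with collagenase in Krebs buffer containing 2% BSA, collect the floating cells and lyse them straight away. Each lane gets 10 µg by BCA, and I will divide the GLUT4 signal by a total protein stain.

The usual routine is to digest with BSA and rinse it off, but albumin can survive even three extra washes. It counts as sample, lowering GLUT4 relative to total protein, and can bind antibody at 60–65 kDa, close to GLUT4 at about 54 kDa.

Since you lyse immediately, omit BSA everywhere, including the digestion. Shake the minced fat in albumin-free buffer with 0.05% collagenase I at 37°C for 45–60 minutes, filter, wash three times and lyse. Yield appears unaffected, but the evidence is thin, so compare both buffers on halves of your first biopsy.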